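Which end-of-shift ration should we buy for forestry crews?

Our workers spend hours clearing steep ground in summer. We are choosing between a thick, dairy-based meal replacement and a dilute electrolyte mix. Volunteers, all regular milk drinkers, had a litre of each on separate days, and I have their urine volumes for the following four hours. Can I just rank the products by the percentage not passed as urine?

The detail that stands out is a large dose of dairy carbohydrate straight after heavy exertion. Even regular milk drinkers may malabsorb some of it then, which holds water in the intestine. Your percentage scores any resulting diarrhoea as successful hydration, so the apparent winner could really be level or behind.

Repeat the test with stool measured for both products. In the field, have workers empty their bladder, then weigh them on a sensitive scale before and after defecating. Work out:

Water kept = water consumed − urine − stool water − sweat and breathing losses.

Take stool water as 75–90% of stool mass, and deduct the solids from each product's mass when calculating intake. Compare each worker with themselves, and declare no winner if the order changes across that range. Ask about diarrhoea later that evening too.

Meanwhile, treat your percentages as ceilings. One extra 600 g loose stool among four workers would offset roughly 125 ml of average urine savings. Evidence here is limited, so let your own measurements decide.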